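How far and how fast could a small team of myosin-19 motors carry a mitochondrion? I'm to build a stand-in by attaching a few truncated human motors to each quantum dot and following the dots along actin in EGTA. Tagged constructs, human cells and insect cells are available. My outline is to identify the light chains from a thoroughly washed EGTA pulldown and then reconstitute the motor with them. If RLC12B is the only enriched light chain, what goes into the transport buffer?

Calmodulin goes in, and extra RLC12B stays out. That pulldown result is what this construct gives, but the purified motor still needs calmodulin to move actin at full speed in EGTA. Following the hit list would mean building my teams from slow motors. Loosely held calmodulin probably comes off in the washes, though it may be scarce on the overexpressed motor from the outset.

First, I'll run the pulldown in both 1 mM EGTA and 1 mM calcium, comparing each with a construct missing the IQ motifs. Enrichment in either earns a place on my list. Calcium reveals calmodulin and keeps RLC12B enriched, but it slows motility, so it won't follow the motor to the microscope.

Second, I'll coexpress the heavy chain and both light chains in insect cells, then include calmodulin as I purify. That won't remove the need to add it again in the assay.

Third, I'll check the batch by gliding in EGTA with 4 µM calmodulin. I have to measure speed, because even RLC12B alone makes filaments move uniformly while leaving them slow. Adding both is no insurance, as 1 µM RLC12B takes nearly a third off the calmodulin-supported speed.

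Fourth, I'll attach the motors to the dots and record speeds and run lengths in EGTA with 20 µM calmodulin, a concentration that works for quantum-dot transport. The 4 µM figure belongs to gliding.

Can I be sure this will give me a good model? I can rely on calmodulin to restore full gliding speed, and on the higher amount to support dot transport. I can't claim that my motors match those on real mitochondria, because their light-chain composition in native tissue isn't established. I'll describe the system as a reconstitution and prepare enough calmodulin for 20 µM in every transport chamber.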